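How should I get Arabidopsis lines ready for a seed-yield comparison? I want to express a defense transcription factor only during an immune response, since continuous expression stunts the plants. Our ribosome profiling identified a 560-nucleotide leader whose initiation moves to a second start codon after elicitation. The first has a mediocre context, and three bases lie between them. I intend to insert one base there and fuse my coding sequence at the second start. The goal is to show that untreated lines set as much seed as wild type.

Keeping the native junction and shifting the frame is the usual design, but it leaves resting ribosomes free to scan past the first start and make your factor. Your yield comparison could then simply measure the cost of that leak. Fix the cassette first by combining a stronger first start with a spacer. Either alone may leak, while induction can survive both.

1. Keep the entire leader, since its final stretch alone may not switch. If there is evidence that it depends on upstream open reading frames or a downstream hairpin, preserve them, and be aware that this recipe may not transfer.
2. Put an adenine-rich Kozak context, with a purine at −3, directly before the first start.
3. Add 15 nucleotides between the starts, such as five histidine codons. The native downstream coding region can be dispensable.
4. Include your frameshifting base. The gap is now 3 + 15 + 1 = 19, and it must never be divisible by three.
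5. Check that there is no extra start codon and no stop in the decoy frame before the payload, which could allow reinitiation.
6. Using a reporter, compare this design with frameshift-only, context-only and spacer-only versions under mock and elicitor treatment. Include in-frame counterparts as positive controls.
7. Measure background by immunoblot or luciferase as well as microscopy, and confirm that elicitation raises protein without raising mRNA.
8. If leak persists or induction is poor, change the spacer in steps of three and adjust the context. Fifteen is only a starting point, drawn from one leader whose mechanism is unknown.
9. Make several independent stable lines with your factor and judge resting expression there. Agroinfiltration can mislead, possibly because Agrobacterium triggers immunity or because the host differs.

Finally, grow lines that are silent at rest and still inducible alongside wild type, and compare growth, leaf damage and seed weight per plant.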